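**Sizing a plate assay**

Nearly normal neuronal pruning in flies with the classic "null" allele of the receptor Draper is easily misread as evidence for a backup receptor. The allele actually leaves some protein, and a true null disrupts pruning consistently.

Speech software offers a similar trap. Set to remove all vowel variation from what speakers hear, it still passes much of it, probably through processing errors, so persistent corrections falsely seem independent of hearing. Each supposed zero retains some of what was meant to go.

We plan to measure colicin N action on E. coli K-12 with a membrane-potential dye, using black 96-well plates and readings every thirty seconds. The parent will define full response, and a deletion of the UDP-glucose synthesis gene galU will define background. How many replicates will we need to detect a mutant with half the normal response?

The galU strain occupies the position of the fly allele and the software setting. It probably retains some sugar receptor, which would raise the background, shrink the measurable range and inflate the replicate estimate.

In potassium efflux, this supply mutant responds almost normally, while the transferase mutants ΔwaaG and ΔwaaF stay flat. Growth misranks them, and the dye needs its own check.

1. Pilot the parent and all three mutants at the planned dose and duration, using three independent cultures.
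2. Include untreated wells for every strain.
3. Adopt a background strain only if treated and untreated wells match. ΔwaaF is the likeliest.
4. Calculate replicates from that strain's separation from the parent and the variation between cultures.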